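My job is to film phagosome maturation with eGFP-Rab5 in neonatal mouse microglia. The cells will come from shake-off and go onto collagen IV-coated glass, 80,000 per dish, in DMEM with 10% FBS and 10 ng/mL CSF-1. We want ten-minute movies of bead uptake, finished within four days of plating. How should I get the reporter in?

I notice that I am about to cross off an option on reputation alone: microglia resist AAV, and single-stranded genomes take a week. Statements like these merge experience from many tools and settings, and a particular pairing can behave quite differently. If I exclude it untried, nothing will ever correct me.

Here the supposed week would overrun my four days, so I would start making mRNA or shopping for a microglia-evolved capsid. I could be overestimating the wait threefold, and paying to solve a problem that these cultures don't have.

In this very preparation, catalogue AAV-DJ can express a single-stranded CBh cassette within two days, evenly and at a low level, without detectably inducing inflammatory markers. I couldn't have deduced that, and the reason is unknown. It rests on one lab's experience, with mixed results elsewhere, so I need to see it with my own reporter.

I'll order CBh-eGFP-Rab5 in AAV-DJ and add it the day after plating at 5 × 10^4 genomes per cell, which is 4 µL per dish of a 10^12 genomes/mL stock. Pilot dishes will get a third of that and three times that. Sister dishes will go to qPCR for Nos2, Ptgs2 and Il1b, comparing virus alone with untreated and LPS-treated cells. Two days after dosing, I'll count fluorescent cells and keep the lowest dose that shows clear rings around newly engulfed beads.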